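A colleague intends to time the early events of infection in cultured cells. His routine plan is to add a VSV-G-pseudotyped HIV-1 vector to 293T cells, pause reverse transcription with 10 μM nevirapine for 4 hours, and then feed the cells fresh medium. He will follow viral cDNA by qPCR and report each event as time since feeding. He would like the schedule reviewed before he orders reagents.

Most people would begin just as he does, with one medium change, expecting a reversible inhibitor to let go and synthesis to resume. With this vector, cell line and pulse, however, cDNA synthesis stays suppressed in the fresh medium. His reported times would include an unmeasured period of suppression. Delaying the pulse is no escape, since the same thing happens whether it starts 0, 1 or 2 hours after infection.

Nobody knows the cause. Residual drug is a serious candidate, as 10 μM is roughly 100 times the inhibition constant.

The essential revision is to measure recovery in his own cells before the main experiment.

1. He should infect four sets of cultures together. One stays untreated to show normal synthesis, one keeps the drug throughout to show a sustained block, and two receive the pulse.
2. When the pulse ends, he should give one pulsed set a single medium change and wash the other several times.
3. He should harvest all four sets 0, 2 and 4 hours later and quantify late cDNA by qPCR.
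4. He should look for when each pulsed set starts rising above the blocked control. Final yield is a poor guide, because particle decay may reduce it even after a prompt restart.

If recovery is poor, further washing, less drug and a shorter exposure are the first things to try, though none is a proven way to hasten it. Any reduced dose needs its own check for an adequate block. Nevirapine given over the first 2 hours lowers cDNA in a dose-dependent way, affecting late products more than early ones.

He can keep his schedule if both pulsed sets restart promptly. If only the washed set does, he should write the washes into the protocol. If neither does, he should lower the dose or shorten the pulse and repeat the pilot before timing anything.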